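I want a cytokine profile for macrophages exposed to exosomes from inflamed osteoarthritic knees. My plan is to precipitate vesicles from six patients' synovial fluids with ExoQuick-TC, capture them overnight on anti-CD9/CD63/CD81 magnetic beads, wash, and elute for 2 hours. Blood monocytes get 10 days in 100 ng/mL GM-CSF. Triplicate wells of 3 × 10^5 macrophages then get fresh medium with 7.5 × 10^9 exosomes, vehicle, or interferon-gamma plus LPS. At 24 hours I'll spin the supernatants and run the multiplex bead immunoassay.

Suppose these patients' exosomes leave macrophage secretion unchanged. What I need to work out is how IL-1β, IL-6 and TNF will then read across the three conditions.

I first ask what the exosome wells receive that vehicle wells don't. Patient cytokines are one candidate, since they would not cancel against vehicle. Osteoarthritic fluid contains roughly hundreds of pg/mL of IL-6, sometimes more, and usually much less TNF and IL-1β. Precipitation could carry some along, but immunocapture and washing should remove nearly all soluble protein. Even a rough hundredfold to thousandfold clearance leaves only a few pg/mL or less after dilution, and vesicle-bound cytokine is probably minor too. Appreciable signal would need much poorer purification. Exosomes in cell-free medium would confirm this.

Elution buffer is the other possible difference, but its effect on the assay should be small after dilution, and cancels if the vehicle is that same buffer. Background secretion after GM-CSF is shared by all wells.

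I therefore expect exosome and vehicle wells to read alike, with low IL-6 and TNF and IL-1β near or below detection. Interferon-gamma plus LPS should raise IL-6 and TNF strongly, roughly into the ng/mL range, possibly requiring dilution. IL-1β should rise much more modestly, because efficient release needs a second inflammasome signal.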